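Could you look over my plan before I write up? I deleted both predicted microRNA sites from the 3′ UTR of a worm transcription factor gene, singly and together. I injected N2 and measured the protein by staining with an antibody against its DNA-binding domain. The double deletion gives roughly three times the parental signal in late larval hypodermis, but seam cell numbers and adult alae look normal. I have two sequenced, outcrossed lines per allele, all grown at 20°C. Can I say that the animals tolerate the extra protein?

Yes, for the traits and conditions you scored. A result like this can mislead when the deletion is made in a fluorescent knock-in, because a tag may weaken the protein enough to keep an excess below the threshold for a defect. You edited N2 and detected the native protein with an antibody, so that cannot be happening here. Use these same lines for both expression and phenotype.

1. Subtract staining background, then divide the mutant signal by the N2 signal, matching stage and cell type.
2. Report seam cell counts and graded alae scores for each line beside N2.
3. Repeat the scoring at 15°C and 25°C, since defects can depend on temperature.
4. If a parallel repressor is known, remove it from your deletion lines and compare them with the repressor mutant alone. Do this before calling either site dispensable.

For now, you can write that deleting both sites raises the protein about threefold without detectably changing seam cell number or alae at 20°C.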